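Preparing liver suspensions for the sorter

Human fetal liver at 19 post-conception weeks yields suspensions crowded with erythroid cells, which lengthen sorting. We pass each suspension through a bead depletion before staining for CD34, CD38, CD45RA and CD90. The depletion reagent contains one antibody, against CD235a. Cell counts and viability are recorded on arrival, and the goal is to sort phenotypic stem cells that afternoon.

1. Use the reagent as supplied. Depletion endangers fetal liver stem cells when it targets CD66c or CD33, which are broadly present on second-trimester CD34+ cells and must first be mapped against stem cell markers. This reagent targets only erythroid CD235a, so that extra pilot is unnecessary.

2. Dose the beads by total cell count and stay within column capacity, since overloading lets erythroid cells through.

3. Collect the unbound cells and washes, which contain the progenitors, then count, stain and sort as usual.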